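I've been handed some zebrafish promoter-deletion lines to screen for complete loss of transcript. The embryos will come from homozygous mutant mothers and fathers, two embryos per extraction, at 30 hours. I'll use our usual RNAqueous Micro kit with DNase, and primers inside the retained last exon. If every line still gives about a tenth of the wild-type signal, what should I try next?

Maternal wild-type message is everyone's first thought, but these mothers have no wild-type allele. More telling would be different interventions all stopping at one level. A shared floor often belongs to the measurement, arising from something detectable that sample preparation fails to remove.

The last exon remains in every mutant's genome, so residual DNA could make true nulls look leaky, and I might discard good lines.

Before cutting larger deletions, I'll test 2 ng of RNA without reverse transcription, with water controls, for that exon and a multicopy repeat, which sees traces that ordinary genes don't. If both amplify, I won't count on simply digesting again. The RNAqueous DNase is inadequate at this scale, and some DNA outlasts a second treatment, for reasons unknown. I'll re-extract with RNeasy Plus Micro, whose gDNA Eliminator column should remove nearly all of it, and rerun both assays, adding heat-labile double-strand-specific DNase if the exon still amplifies.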